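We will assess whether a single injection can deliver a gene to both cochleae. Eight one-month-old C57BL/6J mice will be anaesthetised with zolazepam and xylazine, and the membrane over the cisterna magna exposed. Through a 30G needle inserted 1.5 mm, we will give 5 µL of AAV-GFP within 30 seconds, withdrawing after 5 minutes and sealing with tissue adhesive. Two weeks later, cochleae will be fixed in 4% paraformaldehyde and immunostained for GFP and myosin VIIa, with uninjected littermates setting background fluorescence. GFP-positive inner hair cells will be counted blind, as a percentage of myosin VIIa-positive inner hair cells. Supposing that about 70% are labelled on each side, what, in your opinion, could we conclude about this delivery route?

I first ask how vector in the cisterna magna would reach a hair cell. The route relies on an open connection between cerebrospinal fluid and perilymph, chiefly the cochlear aqueduct. Rodents, in which this approach was developed, have a short, patent aqueduct, and one-month-old mice retain it. A midline injection therefore has plausible access to both ears. The bolus is appreciable, at 5 µL against roughly 35–40 µL of cerebrospinal fluid, so pressure may assist entry, but that would be part of how the procedure works.

Could the count mislead me? Autofluorescence would have to make most inner hair cells look positive, and uninjected littermates and blind scoring guard well against that. Using myosin VIIa as the denominator could hide cell loss, but C57BL/6J mice at about six weeks should have essentially intact inner hair cell rows. Injection damage would have to be extensive and obvious to turn poor delivery into 70% labelling.

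I then wonder how far the anatomy carries over. The adult human aqueduct is longer and often narrow or obstructed by tissue, and the vector would be diluted in roughly 150 mL of cerebrospinal fluid. That could greatly alter delivery in people, although it does not weaken the result in these mice.

I would conclude that a single cisterna magna injection delivers and expresses a gene in both cochleae of young mice, reaching about 70% of inner hair cells at two weeks with this capsid, promoter and dose, without opening either ear. I would report the base, middle and apex separately, since entry is basal. The result would answer your question, while leaving hearing preservation, durability, outer hair cell delivery and human efficacy untested. I would also expect some expression in the brain, so I would not describe the route as cochlea-specific.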